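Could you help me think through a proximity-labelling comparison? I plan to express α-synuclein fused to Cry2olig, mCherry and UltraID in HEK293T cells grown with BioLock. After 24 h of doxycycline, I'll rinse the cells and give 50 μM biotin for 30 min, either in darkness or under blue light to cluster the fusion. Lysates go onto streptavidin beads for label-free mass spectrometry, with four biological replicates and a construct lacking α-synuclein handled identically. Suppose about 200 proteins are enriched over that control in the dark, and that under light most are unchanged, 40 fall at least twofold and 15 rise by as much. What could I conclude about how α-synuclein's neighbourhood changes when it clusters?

UltraID releases reactive biotinyl-AMP, which tags lysines within roughly 10 nm. BioLock keeps earlier labelling low, so your samples mainly record encounters during the 30-minute pulse.

Could clustering bury or inactivate the ligase and produce those 40 losses? That would pull labelling down broadly, whereas most of your proteins hold steady and 15 rise. Provided total capture is comparable before normalisation, general enzyme failure fits poorly. Biotin and ATP are also small enough to enter Cry2olig clusters readily, and your illuminated control clusters the same enzyme.

You could therefore conclude that clustering selectively remodels α-synuclein's neighbourhood. Roughly three quarters of the neighbours are retained, about a fifth become less close or less accessible, and a smaller set is encountered more often. The 40 are candidate partners of the dispersed protein, and the 15 are candidate recruits to early clusters. Prioritise changes that survive multiple-testing correction across your four replicates and are absent from the control's light response, and describe them as changes in proximity, which need not mean direct binding.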